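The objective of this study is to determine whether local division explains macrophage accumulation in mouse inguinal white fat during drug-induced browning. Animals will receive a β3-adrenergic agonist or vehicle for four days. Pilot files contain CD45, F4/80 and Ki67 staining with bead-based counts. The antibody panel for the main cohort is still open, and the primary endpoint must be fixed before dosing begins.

The primary endpoint should be EdU incorporation in CD64+MerTK+ macrophages, measured separately from dendritic cells after a two-hour pulse on day four. Monocyte-derived dendritic cells also express F4/80, so a pooled gate can combine accumulation of one population with division of another.

Eosinophils and monocytes will be excluded first. Cells outside the macrophage gate will be classed as dendritic if CD11c+MHCII+, and as monocyte-derived dendritic cells if also CD11b+CD209a+. EdU+ events will be back-gated to verify these assignments.

For each animal, we will tabulate subset counts per depot and multiply each subset's share of the F4/80+ gate by its labelled fraction. Dividing each product by the sum of the products gives that subset's share of cycling cells.

Increased macrophage proliferation will be declared only if the primary endpoint exceeds the vehicle value. Pilot measurements will be described as "F4/80+ myeloid cells".

Dendritic cells appear to dominate cycling in cold brown fat, but that attribution rests on transcripts alone. White fat macrophages can divide, so this analysis presumes neither outcome.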